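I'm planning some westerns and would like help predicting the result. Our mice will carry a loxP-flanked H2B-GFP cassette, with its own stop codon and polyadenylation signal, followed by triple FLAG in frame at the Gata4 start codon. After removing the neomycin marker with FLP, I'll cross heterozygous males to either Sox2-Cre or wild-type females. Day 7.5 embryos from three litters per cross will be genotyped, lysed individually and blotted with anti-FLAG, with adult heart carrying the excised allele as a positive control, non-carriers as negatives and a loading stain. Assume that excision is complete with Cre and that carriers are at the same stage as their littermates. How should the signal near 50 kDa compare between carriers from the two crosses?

You should expect a FLAG band in carriers from the Sox2-Cre cross and none in carriers from the wild-type cross. The intact cassette makes H2B-GFP and ends both translation and the transcript before the tag. Excision lets the Gata4 promoter drive FLAG-GATA4, which runs at roughly 50 kDa or slightly above.

One thing that could blur this is mouse IgG heavy chain from maternal blood, which also runs near 50 kDa and is detected by anti-mouse secondaries. Cleanly dissected embryos should carry little, though, and it would appear regardless of genotype, so your non-carriers would identify it. It wouldn't create a band specific to carriers from one cross.

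The prediction holds. GATA4 is expressed at day 7.5, notably in endoderm and early cardiac mesoderm, and Cre supplied in the oocyte acts even in embryos that don't inherit the transgene. Carriers from Sox2-Cre mothers should show a band aligned with the heart control, probably modest given the tiny samples, while carriers from wild-type mothers should look like non-carriers.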